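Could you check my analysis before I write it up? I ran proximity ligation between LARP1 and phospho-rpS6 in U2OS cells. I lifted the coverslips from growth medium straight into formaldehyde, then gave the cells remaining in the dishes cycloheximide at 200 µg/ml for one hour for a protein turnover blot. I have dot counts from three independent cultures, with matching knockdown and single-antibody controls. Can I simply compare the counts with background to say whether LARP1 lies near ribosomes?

Dots arise where two antibody probes lie close enough to template a DNA circle, which is then amplified. They therefore reflect the arrangement of proteins at the moment of fixation.

That arrangement can change if living cells first receive emetine or strong, prolonged cycloheximide. A regulatory protein's signal may then fall, alongside a rise in eIF2α phosphorylation. Your coverslips, however, were already in fixative when the drug went into the dishes. It cannot have affected them, so your ordinary comparison is right.

1. Count dots per cell using identical imaging settings and thresholds throughout.
2. Confirm that the knockdown depleted LARP1 and left phospho-rpS6 comparable, and that the single-antibody controls give few dots.
3. For each culture, subtract the mean knockdown count from the mean count in cells with normal LARP1.
4. Report the three differences with their mean and spread, treating cultures as the replicates.

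A consistent excess over background supports proximity between LARP1 and ribosomal subunits carrying phospho-rpS6, although it does not establish direct binding.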